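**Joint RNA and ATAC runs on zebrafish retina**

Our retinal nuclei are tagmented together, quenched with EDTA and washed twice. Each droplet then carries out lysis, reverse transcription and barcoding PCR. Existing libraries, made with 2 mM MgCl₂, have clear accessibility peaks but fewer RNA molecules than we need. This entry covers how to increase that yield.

Washed nuclei apparently retain Tn5 and free adapters, so extra magnesium alone improves RNA recovery while reducing the ATAC fraction of reads in peaks (FRiP). Prepare the mix to these final droplet concentrations before encapsulating.

1. Use 4 mM MgCl₂ to gain transcripts.
2. Include 1 µM duplex DNA that our primers cannot amplify, to divert reactivated Tn5.
3. Include 0.5 µM adapter-complementary oligonucleotide to suppress stray priming. Order it 3′-blocked to prevent extension.
4. Run additive-free 2 and 4 mM controls from the same nuclei. At equal depth, FRiP should approach the former and RNA yield the latter.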